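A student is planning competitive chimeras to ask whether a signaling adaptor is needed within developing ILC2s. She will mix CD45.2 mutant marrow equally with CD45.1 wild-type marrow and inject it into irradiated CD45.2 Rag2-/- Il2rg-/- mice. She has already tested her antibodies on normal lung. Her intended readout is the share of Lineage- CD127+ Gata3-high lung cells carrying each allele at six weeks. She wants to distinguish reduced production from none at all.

The essential step is to require ST2 and CD25 on the counted cells and check that gate against untransplanted hosts.

**Question 1. Why is this needed when the two marrows already carry different alleles?**

The alleles separate mutant from competitor, but leave mutant and host together. Rag2-/- Il2rg-/- lungs can contain immature Lineage- CD127+ cells, including Gata3-high cells, that lack ST2 and CD25. Counting them as mutant could turn a total block into an apparent partial defect, even consistently across mice. The evidence comes from descriptive staining of unirradiated lungs, and labs differ in whether they find these cells. She must measure them in her colony without assuming irradiation removes them.

**Question 2. How should she build and validate the experiment?**

Ideally, she should use hosts distinguishable from both donors, such as CD45.1/CD45.2 heterozygotes. She also needs untransplanted hosts and a group given wild-type CD45.1 plus wild-type CD45.2 marrow, all matched for conditioning, harvest time and staining.

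She should gate live CD45+ Lineage- CD127+ Gata3-high RORγt- cells and then select ST2+ CD25+ events. That gate must be practically empty in untransplanted mice and clearly filled in control chimeras. B or T cells of each allele will confirm that both marrows engrafted.

**Question 3. What should she calculate, and what can she conclude?**

She should first compare mature CD45.2 counts and frequencies with background. A clear excess supports mutant ILC2 production. Within each mouse's mature gate, she should then divide the CD45.2 count by the CD45.1 count, and do likewise for marker intensities where there are enough cells. The reference is the control chimeras' ratio, which need not equal one. After irradiation, CD45.1 may lead slightly early on, while CD45.2 tends to do better later.

CD45.2 Gata3-high cells without the maturity markers could be host cells, arrested mutant cells, or mutant cells with altered marker expression. They remain inconclusive until a distinguishing label or genotyping of sorted cells establishes their source.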